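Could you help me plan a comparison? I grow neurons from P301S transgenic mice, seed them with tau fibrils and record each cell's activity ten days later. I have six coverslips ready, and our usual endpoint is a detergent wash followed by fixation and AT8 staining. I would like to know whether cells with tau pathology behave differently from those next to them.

Add unseeded P301S cultures and check whether inclusion-negative neighbours function like them. Your detergent wash can erase widespread seed-induced AT8 staining, leaving affected cells among your controls. Reports are sparse and inconsistent, so test this on spare seeded and unseeded coverslips, fixed in detergent-free 4% paraformaldehyde before permeabilisation. If AT8 tells them apart, skip extraction and give cells with above-baseline signal but no inclusions their own early-pathology class. If both stain strongly, omit that class and identify inclusions by MC1, pFTAA or extraction.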